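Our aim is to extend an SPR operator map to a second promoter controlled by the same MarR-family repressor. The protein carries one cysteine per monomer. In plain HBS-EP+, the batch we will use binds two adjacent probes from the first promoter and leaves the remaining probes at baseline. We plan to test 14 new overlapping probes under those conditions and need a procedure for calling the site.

The usual approach is to screen in standard buffer, whose lack of reductant can let an oxidized regulator respond on every probe and mask its operator. This batch already distinguishes discrete probes in that buffer, so the concern does not apply, and we will proceed without DTT or a paired run.

We will express late, reference-subtracted responses as percentages of Rmax, calculated as captured DNA response × (dimer mass/probe mass) × 0.78. We will then align the positive probes and report their shared sequence as the site in the second promoter.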